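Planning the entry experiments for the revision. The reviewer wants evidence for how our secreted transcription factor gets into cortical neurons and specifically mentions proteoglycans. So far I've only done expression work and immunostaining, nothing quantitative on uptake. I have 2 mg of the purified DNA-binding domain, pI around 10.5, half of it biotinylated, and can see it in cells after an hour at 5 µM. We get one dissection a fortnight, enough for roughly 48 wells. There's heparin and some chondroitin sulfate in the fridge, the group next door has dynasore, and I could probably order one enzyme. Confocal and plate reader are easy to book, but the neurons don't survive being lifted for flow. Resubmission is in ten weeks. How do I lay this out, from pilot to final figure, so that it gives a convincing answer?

I'd build the figure around confocal measurement of the biotinylated domain, with heparinase III as the decisive test. Order it now, and use one dissection for the pilot, three for replicates and one as a spare.

In the pilot, try 1, 2.5 and 5 µM for 15 and 60 minutes, then take the lowest clearly measurable dose. Protein is tight: for a 10 kDa domain, 48 wells of 100 µL at 2.5 µM use 120 µg. Wash three times with cold 0.5 mg/mL heparin, fix, and apply different streptavidin colours before and after permeabilisation to separate surface from internal protein. Include no-protein wells, because neurons contain endogenous biotin.

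Also pilot heparin and chondroitin sulfate at 3, 10, 30, 100 and 300 µg/mL against 5 µM protein. Low doses may block, but when protein outnumbers binding sites on the chains they can instead raise uptake, probably through endocytosis of aggregates. If so, move the competition doses below beyond that range.

For each replicate, run quadruplicate wells of no protein, protein alone, heparin and chondroitin sulfate (each at 30 and 300 µg/mL), heparinase (10 mIU/mL, two hours beforehand), heat-inactivated enzyme, 4 °C, dynasore (80 µM, 30 minutes beforehand, without serum or albumin) and DMSO. Use the last four wells to confirm digestion by 3G10 staining. Dynasore has off-target effects, so treat it as supporting evidence.

Measure internal signal blind within MAP2 masks, counting each dissection as one replicate. Show images, dose response, competition, digestion and endocytosis blockade. If heparin blocks but verified digestion doesn't, claim only charge-dependent uptake and try borrowing chondroitinase ABC. State that the results apply to the isolated domain.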